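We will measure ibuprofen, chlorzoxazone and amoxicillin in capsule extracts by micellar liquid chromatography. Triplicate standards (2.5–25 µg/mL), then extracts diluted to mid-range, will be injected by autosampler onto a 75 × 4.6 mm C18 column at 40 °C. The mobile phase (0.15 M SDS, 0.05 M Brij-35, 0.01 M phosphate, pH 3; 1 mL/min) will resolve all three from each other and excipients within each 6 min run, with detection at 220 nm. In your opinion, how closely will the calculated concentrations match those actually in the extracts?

At 220 nm the detector responds to almost anything with an aromatic ring or conjugated system, so I first ask what else could contribute to these peaks. All three drugs absorb well there, and they are resolved from each other and from the excipients. SDS and phosphate are nearly transparent, while Brij-35 and its impurities add a modest, steady background. That background would have to consume much of the detector's range, or fluctuate appreciably, to distort peaks at these concentrations, which is unlikely on an equilibrated column. If a drug were absent, I would expect flat baseline at its retention time, with only the injection disturbance near the void.

Could the micelles change the signal? They can shift a drug's spectrum slightly, but standards and extracts reach the detector in the same mobile phase, so calibration cancels the effect. After dilution to mid-range, the extracts should carry far too little excipient to alter that environment.

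I also wonder about amoxicillin's β-lactam opening while vials wait, since the extracts run after the standards. Five or six levels in triplicate would take roughly one and a half to two hours. In a mildly acidic to neutral aqueous diluent at room temperature, amoxicillin breaks down on a scale of days, so I would expect a loss of roughly a percent or two at most. A few minutes on the column at 40 °C is negligible and is shared by the standards. Fresh solutions and a mid-range standard at the end of the sequence would cover this.

I expect the calculated concentrations to match those in the extracts closely, within roughly 2% for all three drugs, limited mainly by weighing, dilution and integration. That assumes the usual correction for standard purity and for water if the amoxicillin is the trihydrate.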